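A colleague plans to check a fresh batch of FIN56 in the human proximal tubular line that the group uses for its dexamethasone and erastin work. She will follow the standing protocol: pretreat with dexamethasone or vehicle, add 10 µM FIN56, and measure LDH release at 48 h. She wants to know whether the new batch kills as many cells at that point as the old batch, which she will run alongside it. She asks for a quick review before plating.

One endpoint would be a concern if she were asking how dexamethasone affects erastin. In this line, pretreated cells die more than vehicle controls after 16 h of erastin and less after 24 h, so that question needs both readings. Her inducer, however, is FIN56, and dexamethasone does not change the death it causes in these cells at 48 h. Her batch comparison also makes no claim about any other hour. She should run the protocol as written, with its single reading at 48 h.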